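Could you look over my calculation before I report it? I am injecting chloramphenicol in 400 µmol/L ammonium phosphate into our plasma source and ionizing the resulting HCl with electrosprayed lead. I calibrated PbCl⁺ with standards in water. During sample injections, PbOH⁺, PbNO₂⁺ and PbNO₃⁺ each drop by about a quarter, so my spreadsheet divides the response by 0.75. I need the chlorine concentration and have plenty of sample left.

Lead ions that leave your three monitored channels can probably still ionize HCl. Phosphoric acid turns them into PbH₂PO₄⁺, which appears to exchange its phosphate for chloride, although that step is inferred. Lead's aqueous formation constants, which favor chloride over nitrate, are a useful pointer to its selectivity in the gas phase.

Expect your chlorine loss to be about a third of the reagent loss. Dividing by 0.75 could thus put you roughly 20% high, so replace that calculation with this plan.

1. Prepare one chloramphenicol concentration in 0, 100, 250, 400 and 500 µmol/L phosphate, with a blank for each, since lead salts can carry chloride.

2. Inject replicates and divide each net PbCl⁺ response by the phosphate-free response to obtain S. Record the surviving reagent fraction, f, and look for PbH₂PO₄⁺.

3. Divide your sample's net response by S at 400 µmol/L, then use your calibration.

4. Spike some leftover sample to confirm recovery.

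For intermediate phosphate levels, fit α in S ≈ f + α(1 − f), treating it as an unvalidated approximation.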